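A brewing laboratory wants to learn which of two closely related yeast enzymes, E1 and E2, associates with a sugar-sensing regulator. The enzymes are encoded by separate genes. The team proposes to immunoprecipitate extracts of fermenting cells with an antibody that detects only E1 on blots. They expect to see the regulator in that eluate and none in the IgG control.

**1. Would the expected result identify E1?**

No. Any E2 caught by the antibody could carry the regulator while the IgG lane stayed empty. Such capture is known for a blot-selective antibody against human PKM2 in HeLa lysates, which makes it worth checking with related yeast enzymes.

**2. What experiment should the team run?**

They should perform antibody and equal-mass IgG pulldowns in parallel from matched wild-type and E1-deletion extracts, then blot every input and eluate selectively for E1, E2 and the regulator. E2 needs probing even if invisible in the inputs. The deletion matters most, because E2 in a wild-type eluate could simply be bound to E1.

**3. Suppose E2 and the regulator both exceed IgG in the deletion pulldown. What follows?**

The antibody recovers them without E1, although E1 may still associate with the regulator normally. The team should compare input E2, since an increase after deletion may overstate cross-capture. They should report the enzyme as unresolved and try another antibody validated by pulldown from the deletion strain.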